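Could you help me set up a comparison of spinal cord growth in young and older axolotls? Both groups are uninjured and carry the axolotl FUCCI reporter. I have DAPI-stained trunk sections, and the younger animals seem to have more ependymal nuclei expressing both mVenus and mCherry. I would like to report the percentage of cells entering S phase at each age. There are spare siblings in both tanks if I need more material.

A quick count of those nuclei as S-phase entrants would include cells that are about to divide. In axolotl FUCCI, the Cdt1 probe comes back before division, so the colors overlap at G1/S and again at G2/M through mitosis. Your age difference could come from either group. Label that class "G1/S or G2/M" in your existing sections, and use the siblings to resolve it.

1. Supply EdU continuously up to fixation, for longer than G2 plus M but not so long that labeled daughters reach their next G1/S. G2 plus M takes roughly 9 hours in spinal cord, so 12 hours is a reasonable first try. Duration matters most, because a brief pulse misses both the cells that have yet to replicate and those that have finished.
2. Pick out mitoses by their condensed chromatin and count them separately.
3. Call the remaining nuclei G0/G1 if they have only mVenus and S/G2 if they have only mCherry. Leave colorless nuclei unassigned. They should be rare in ependyma, so look for silencing or signal loss if you find many.
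4. Assign double-positives without EdU to G1/S and those with EdU to G2/M.
5. Validate the pulse at each age. Mitoses and most mCherry-only nuclei should be labeled, and mVenus-only nuclei should be essentially unlabeled. Extend it if mitoses lack label, and cut it back if many mVenus-only nuclei have it.
6. For each animal, multiply the double-positive fraction by the EdU-negative share of that class to obtain the G1/S fraction.

Don't borrow a split from regenerating cord, since little is known about it in uninjured animals. A single fraction also cannot establish proliferation rate or synchrony, for which you need a time course. Finally, other labs have had mixed results, so confirm the two overlaps by following live cells from your line through a full cycle.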